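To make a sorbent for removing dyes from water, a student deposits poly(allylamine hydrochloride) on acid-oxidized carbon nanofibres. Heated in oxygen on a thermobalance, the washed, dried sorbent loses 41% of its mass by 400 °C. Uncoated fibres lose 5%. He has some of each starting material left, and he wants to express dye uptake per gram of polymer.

Such data arise because a thermobalance records everything that leaves the pan, whether it came from the coating or from the carbon beneath.

Question 1. Why might the sorbent contain much less than 36% polymer?

Subtraction assumes that coating leaves the fibres just as stable as before. Oxidized nanotubes apparently burn along with polyamine coatings, which can double or triple the apparent loading, and fibres may do likewise. Heating each ingredient alone cannot reveal that interaction.

Question 2. What should he measure instead?

He needs nitrogen mass percentages, N, from elemental analysis of the sorbent, the oxidized fibres and the polymer in the salt form he applied. Polymer wt% is 100 × (N_sorbent − N_fibres)/(N_polymer − N_fibres), provided that binding leaves the polymer's composition unchanged.

Question 3. How can he tell whether his fibres are affected?

The evidence is indirect and limited to nanotubes, so he should compare both estimates, after confirming that the nitrogen gain clearly exceeds replicate scatter. If nitrogen gives well under 36%, the fibres are probably burning early.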